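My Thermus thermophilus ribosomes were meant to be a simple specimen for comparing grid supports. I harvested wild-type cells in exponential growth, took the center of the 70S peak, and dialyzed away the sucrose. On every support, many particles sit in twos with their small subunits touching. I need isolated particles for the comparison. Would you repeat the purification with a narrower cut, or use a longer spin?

Neither is likely to help if the pairs form after collection. Thermus has long-form hibernation promoting factor (HPF), whose dimer can ride on one ribosome through the gradient and probably tether another later. Your twos may well be true 100S particles.

That mechanism is unproven, so check for a reproducible 30S–30S junction in class averages, test for HPF by mass spectrometry, and sediment the dialyzed sample again. A fresh 100S peak means the dimers precede freezing. For dimer-free material, purify from a strain with hpf deleted.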